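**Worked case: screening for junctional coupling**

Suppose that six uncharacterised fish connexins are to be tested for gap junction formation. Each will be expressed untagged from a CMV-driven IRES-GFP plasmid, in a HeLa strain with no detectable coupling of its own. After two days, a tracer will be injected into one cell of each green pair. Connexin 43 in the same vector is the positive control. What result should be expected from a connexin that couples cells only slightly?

Background transfer through native junctions is the usual concern, but this strain has none to speak of.

The less obvious issue is that a faint activity will be judged from a transcript that also carries a reporter. Leaving a protein's sequence intact does not guarantee that a construct preserves its activity, and one near the detection limit has little to spare. Weak cell-cell fusogens can produce no visible fusion from IRES-GFP plasmids, despite green cells, yet work when expressed alone. The cause is unknown.

Whether connexins behave likewise is only a suspicion. We should expect slight tracer spread, but allow that there may be none, in which case a functional channel would be listed as inactive. Green fluorescence reports a separately translated protein, and robust coupling by connexin 43 cannot vouch for a weaker relative.

Base the calls on each untagged ORF alone on its transcript, in a common backbone. Mark cells with a separate GFP plasmid, checking that weak positives still couple with it present. Retest any IRES negative in this form, at the same time after transfection, before adding an epitope tag. If the cassette is hiding activity, its removal should reveal transfer above the empty-vector level.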